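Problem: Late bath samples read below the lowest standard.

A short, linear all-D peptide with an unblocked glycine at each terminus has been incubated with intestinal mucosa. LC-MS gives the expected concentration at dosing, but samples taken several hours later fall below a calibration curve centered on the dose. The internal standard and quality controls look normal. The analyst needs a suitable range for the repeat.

Recalculate the expected concentration with a half-life only double that of the L form in comparable tissue. Lacking that value, start with about 80 minutes. A curve centered on the dose assumes that the all-D chain is protected, but glycine is achiral and can still be trimmed from the ends.

Use fraction remaining = 2^(−t/half-life), timing from the dose. An 80-minute half-life leaves about 12% at four hours, while halving and doubling it gives about 2% and 35%. Extend the standards from 1% to above 100% of the dose, allowing for quench dilution.

Search for products shortened at either end and at both, because the leading fragment may differ from the L form's. If none appear, investigate adsorption and uptake.

This estimate is weakly supported and does not match every laboratory's experience. Verify it with several samples within two predicted half-lives. Divide −0.693 by the slope of ln(concentration) against time, and inspect for curvature before extrapolating. The doubling does not cover cyclic peptides, capped peptides or those with two D termini.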